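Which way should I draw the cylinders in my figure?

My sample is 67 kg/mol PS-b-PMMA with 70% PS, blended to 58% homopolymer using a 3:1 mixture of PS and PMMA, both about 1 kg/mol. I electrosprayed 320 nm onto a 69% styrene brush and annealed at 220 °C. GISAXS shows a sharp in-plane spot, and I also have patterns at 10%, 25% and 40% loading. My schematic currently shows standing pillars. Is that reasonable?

They are more likely lying down. Your total PS is 0.42 × 0.70 + 0.58 × 0.75, or about 0.73, so cylinders are plausible. However, the rule that a brush near 70% styrene makes them vertical comes from unblended copolymer.

Your additives have many chain ends for their mass, and ends favor a hard wall. The proposed picture is that horizontal cylinders win because the matrix and its plentiful PS homopolymer can cover your PS-rich brush. With enough PMMA additive to make lamellae, excluding PMMA would become too costly, and the domains would mostly stand.

A sharp spot does not settle the matter. Start with your 10% pattern, find the primary peak q*, and follow it through 25% and 40% to 58%. Divide the bright spot's in-plane position by q*. A ratio near √3/2 means horizontal cylinders, and treating that spot as primary would overstate the period by about 15%.

This behavior is established only for a narrow set of conditions, so get a cross-sectional SEM image before finalizing the drawing. Top-view dots could be spheres in such a PS-rich blend.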